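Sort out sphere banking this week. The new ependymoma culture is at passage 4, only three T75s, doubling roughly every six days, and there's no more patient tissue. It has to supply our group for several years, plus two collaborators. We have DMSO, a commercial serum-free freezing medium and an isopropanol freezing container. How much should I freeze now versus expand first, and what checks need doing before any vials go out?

Freeze one flask this week as insurance and expand the other two. Make perhaps two to four vials of about a million cells, depending on yield. Three or four more doublings, roughly three to four weeks, should support a master bank of 20 to 30 vials. Expand one of those into a working bank for your group and collaborators.

Freeze small, healthy spheres in 1 mL of the commercial medium, checking whether it already contains DMSO. Growth medium with 10% DMSO is a reasonable alternative. Leave the isopropanol container at minus 80°C overnight, then transfer to vapor phase nitrogen, ideally in two separate tanks. Test thaw an early vial before freezing the master bank, and keep cultures going until it regrows. Recover cells densely, since sparse ependymoma cultures often stall.

Before shipping, confirm post-thaw growth, mycoplasma negativity, sterility without antibiotics, and STR identity, matched to patient blood or archived DNA if available. Verify the tumor's defining feature, such as a ZFTA fusion or PFA methylation profile, because STR can't exclude overgrowth by normal patient cells. Check that consent and transfer agreements cover sharing, starting now because paperwork is slow.

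Send each collaborator two vials with your protocol, and have them bank their own stock.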